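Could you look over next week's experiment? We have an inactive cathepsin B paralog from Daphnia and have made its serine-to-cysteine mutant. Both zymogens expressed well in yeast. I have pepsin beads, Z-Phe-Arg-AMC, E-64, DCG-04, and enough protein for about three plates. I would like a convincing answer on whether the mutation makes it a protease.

The standard plan is to activate for half an hour and require E-64 inhibition and probe labeling, but a revived paralog can destroy itself meanwhile and fail both tests even when active. This is sparsely documented, so use plate one to find your activation peak, sampling the first minutes closely. Add pepstatin, remove beads, and assay immediately. Use the remaining plates for replicated concentration series of both proteins. Accept rescue if mutant rates rise with processing and dose while parent and pepsin-only mock remain at background. Verify by gel that the processed parent survived.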